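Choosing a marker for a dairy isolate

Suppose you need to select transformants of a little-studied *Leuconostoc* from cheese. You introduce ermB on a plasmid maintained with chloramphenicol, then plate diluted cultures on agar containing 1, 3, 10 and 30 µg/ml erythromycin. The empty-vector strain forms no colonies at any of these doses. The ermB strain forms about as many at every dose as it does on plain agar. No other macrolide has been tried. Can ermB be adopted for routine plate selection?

Yes. Related drugs, finer dose steps and broth cultures matter when a gene appears to fail, because failure with one drug on agar can hide useful protection under other conditions. Here, however, the marked strain grows normally across a thirtyfold range that stops the control. The first drug already selects cleanly, so further screening would not change the decision. Adopt ermB with erythromycin at 5–10 µg/ml, comfortably inside that range. As with any transformation, plate a no-DNA control alongside and confirm that several colonies carry the plasmid.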